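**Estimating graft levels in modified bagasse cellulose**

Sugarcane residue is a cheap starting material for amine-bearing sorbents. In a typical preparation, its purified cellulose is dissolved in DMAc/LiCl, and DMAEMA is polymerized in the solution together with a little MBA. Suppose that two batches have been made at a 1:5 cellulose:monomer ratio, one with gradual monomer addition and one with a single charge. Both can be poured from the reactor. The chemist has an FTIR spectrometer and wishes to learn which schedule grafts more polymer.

A liquid that pours may still be full of gel particles. Crosslinked PDMAEMA forms grains some 30 µm in diameter, and coagulating the whole batch embeds them in cellulose beyond the reach of washing. Apparent grafting can then be ten or more times too high. Leaving out MBA would alter the reaction under study, so clarify the solution before it meets water.

Make a sample up to five times its volume with DMAc/LiCl (about 6.6 wt% LiCl). Sediment the grains at about 1,450 × g for ten minutes, then filter the upper liquid through 10–16 µm sintered glass. Coagulate the filtrate in excess deionized water, soak for five days with changes every two, and vacuum-dry to constant mass.

Judge the schedules by this material's ester-to-glycosidic ratio, I(1724 cm⁻¹)/I(897 cm⁻¹), and record the washed, dried pellet's mass separately. The pellet should lack the 897 cm⁻¹ band; otherwise, lost cellulose may skew the comparison. Because the bias varies, work up an unclarified sample too. The final ratio is comparative and cannot by itself confirm covalent grafts.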